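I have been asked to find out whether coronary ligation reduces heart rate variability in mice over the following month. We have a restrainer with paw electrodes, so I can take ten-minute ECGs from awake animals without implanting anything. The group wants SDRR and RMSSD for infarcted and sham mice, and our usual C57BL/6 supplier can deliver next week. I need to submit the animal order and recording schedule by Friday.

My first question is whether these readouts have room to fall. Restrained C57BL/6 mice already have fast, regular heartbeats, probably from sympathetic predominance, so even a large infarct may barely lower either. C57BL/6 × 129/Sv F1 hybrids start about three to four times higher and can fall by roughly 60–80%. The order therefore matters most.

1. I will choose hybrids such as B6129SF1/J, of both sexes, aged three to six months. Pure 129 mice also have high variability but are prone to ventricular rupture.

2. I expect to lose about half after infarction, so I will budget 2.5 males or two females per survivor needed, then adjust to our losses.

3. Results from other laboratories are mixed, so I must check the baseline here. Before surgery, I will record ten-minute ECGs from hybrids and a few C57BL/6 mice after our intended acclimatisation. I will calculate SDRR, the standard deviation of RR intervals, and RMSSD, the root mean square of successive differences. The hybrids should be severalfold higher.

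4. I will size the groups from that spread, powering for a fall below 60%. The infarction evidence comes from one laboratory's Cre lines with unoperated controls, so applying it to purchased hybrids and shams is an extrapolation.

5. I will record before and ten minutes after intraperitoneal atropine (0.5 mg/kg) plus propranolol (1 mg/kg). If the extra variability is autonomic, the strain gap should disappear. A lower RMSSD alone is insufficient, since blockade roughly halves it in both backgrounds.

6. I will compare infarcted and sham mice on days 3, 7, 14 and 28, skipping day 1 because surgery and buprenorphine confound it.

7. I will not read unchanged heart rate as unchanged autonomic tone, because chronic infarction slows the intrinsic rate and may mask sympathetic acceleration.

I cannot count on rescuing C57BL/6 instead, since habituation is untested and telemetry can also miss the change.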